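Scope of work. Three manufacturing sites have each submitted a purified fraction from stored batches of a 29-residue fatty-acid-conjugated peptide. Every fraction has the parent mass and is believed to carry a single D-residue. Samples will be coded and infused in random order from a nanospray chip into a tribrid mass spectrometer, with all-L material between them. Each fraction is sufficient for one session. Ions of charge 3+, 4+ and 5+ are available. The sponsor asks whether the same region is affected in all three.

Qualification of charge. Before opening any coded vial, we will infuse a synthetic epimer with a known central D-residue and compare it with all-L peptide at every available charge. We will adopt the charge that most clearly recovers the known position. We expect 4+ to be a good starting point, but experience is confined to one peptide and instrument. Defaulting to 3+ for its lower proton mobility could consume all three fractions for nothing, since that ion can fragment thoroughly without carrying site information. Reference coverage will therefore play no part in qualification. If no charge succeeds, the fractions will remain sealed.

Acquisition. We will use HCD with Orbitrap detection, beginning at 20% normalised collision energy. The standard will be used to maximise the epimer difference between 15% and 30%, even at some cost in signal. Settings will then be fixed, and about twenty spectra collected per sample.

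Processing. We will assign b and y ions to within 10 ppm, treating each fragment charge separately. Within a spectrum, each intensity will be divided by the sum of all assigned fragments. For doubly charged y ions, ΔI will equal the sample mean minus the reference mean, assessed by t-test. The b and triply charged y ions will contribute only to the denominator, as they tend to be much less informative.

Assignment. We will plot ΔI by cleavage position and select the largest significant positive value. For y(n), the candidates are residues 29 − n and 28 − n, reported within a window of about three residues. Overlapping windows will indicate a shared region, with the exact residue to be confirmed using synthetic epimers.

Controls and limits. Independent all-L infusions must give ΔI close to zero. Fractions without a clear gain will be recorded as unlocated, because sites near the termini can be silent and residual parent dilutes the effect. We will make no claims about trace levels or multiple inversions.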